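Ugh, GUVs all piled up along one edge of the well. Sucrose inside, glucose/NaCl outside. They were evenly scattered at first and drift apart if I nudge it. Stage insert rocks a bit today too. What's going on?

Your well is most likely tilted by that rocking insert. Sucrose makes the GUVs denser than the outside solution, so they sink and then slide to the low edge. Since they separate when nudged, they aren't stuck together and the prep is probably fine.

Take the insert out, check for grit or dried oil underneath, and reseat it, adjusting any leveling screws until it stops rocking. Make sure the chamber sits flat and the objective isn't pushing it up. Then resuspend gently with a cut tip and allow 10 to 15 minutes for settling.

To confirm the cause before fixing it, turn the chamber 180 degrees and resuspend. If they gather on the same side of the microscope, tilt fits. A bubble level on the insert is quicker still, and check the air table too if you have one.

If they still collect once it's level, suspect flow from evaporation or uneven heating, especially if small debris is circulating above the bottom. Cover or seal the well, turn down the lamp and block drafts. If the insert won't sit still today, shim and tape it, and image near the middle of the well.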